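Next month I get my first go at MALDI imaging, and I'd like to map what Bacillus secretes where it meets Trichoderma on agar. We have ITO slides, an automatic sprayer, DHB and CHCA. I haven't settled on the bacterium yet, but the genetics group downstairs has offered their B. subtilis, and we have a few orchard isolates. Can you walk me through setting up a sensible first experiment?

Choose a proven producer first, as the genetics strain may be a 168 derivative that makes no lipopeptides. Screen all candidates by ordinary MALDI for clusters at m/z 1000 to 1110 and 1435 to 1545, or borrow NCIB 3610.

Pour half-strength potato dextrose agar 1 to 1.5 mm deep. Inoculate 15 mm apart, giving Bacillus a day's start, and grow at 28 C until they nearly meet. Prepare triplicates, monocultures and blank agar.

Photograph, transfer the agar onto ITO without bubbles, and dry at 37 C for several hours. Harvest before sporulation, and practise on spares, because flaking is the usual failure.

Spray DHB at about 20 mg/mL in 70% methanol, then image m/z 500 to 2200 in positive reflector mode at 200 micrometres. Trichoderma peptaibols can overlap lipopeptides, so confirm assignments by MS/MS.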